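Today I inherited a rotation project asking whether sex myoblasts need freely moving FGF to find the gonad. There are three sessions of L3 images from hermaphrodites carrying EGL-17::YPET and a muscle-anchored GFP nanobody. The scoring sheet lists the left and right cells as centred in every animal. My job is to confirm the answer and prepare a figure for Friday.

Such normal scores can come from an empty trap, because this nanobody can miss EGL-17 despite its tag. I will look for ligand on muscle first. If none is visible, I will express its receptor isoform, EGL-15(5A), there instead and confirm that ligand now accumulates. I will then compare ligand in correctly positioned, stage-matched myoblasts with and without that sink, so distance cannot mimic depletion. I expect only about half the cells to be misplaced, since residual FGF can suffice. Until capture is shown, my figure cannot claim that dispersal is unnecessary.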